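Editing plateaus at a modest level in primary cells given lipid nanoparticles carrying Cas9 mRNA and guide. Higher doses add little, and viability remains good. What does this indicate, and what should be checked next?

A plateau with healthy cells suggests that something other than dose is limiting, most likely uptake or endosomal escape. I would check these in order:

1. Test delivery with GFP mRNA in the same formulation, using flow cytometry. If few cells respond, try ApoE at around 1 µg/mL, less serum or another ionizable lipid.
2. If most cells are bright, suspect the cargo first. Check Cas9 mRNA integrity and use end-modified sgRNA, since unmodified guide degrades before Cas9 appears.
3. Run a validated control guide. If it edits well, screen three new guides and check the donor's target sequence for variants.
4. Compare days three and seven, because quiescent cells can accumulate indels slowly. A decline suggests edited cells are being outgrown.
5. Compare editing across a few formulations at matched RNA dose, including ones dimmer with GFP. The best carrier for one short transcript may not be best for long Cas9 mRNA plus guide.

If delivery remains limiting, electroporate Cas9 RNP.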